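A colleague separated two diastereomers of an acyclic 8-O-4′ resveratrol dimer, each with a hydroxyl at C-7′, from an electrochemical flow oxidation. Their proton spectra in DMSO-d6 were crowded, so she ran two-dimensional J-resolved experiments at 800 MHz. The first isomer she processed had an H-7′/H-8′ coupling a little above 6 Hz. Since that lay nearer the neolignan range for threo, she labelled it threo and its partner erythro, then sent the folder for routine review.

These labels are not yet supported. In DMSO-d6, both isomers of such dimers couple at a little above 6 Hz, so whichever was processed first would have been called threo. The neolignan ranges come mainly from chloroform. Rotation about the C-7′–C-8′ bond probably averages the coupling here, which a stronger magnet cannot undo. ROE correlations will not distinguish the pair either.

She should record carbon spectra of both samples in DMSO-d6 under identical conditions and locate C-7′ and C-8′ by HSQC and HMBC. The isomer with both carbons further downfield, typically by 0.5–1 ppm, is provisionally threo.

Because that margin is small, she should then run both in acetone-d6, where the alcohols' couplings separate to roughly 7 Hz for threo and just under 6 Hz for erythro. She should read the H-8′ doublet, as the hydroxyl can also split H-7′. If the larger coupling belongs to the isomer with the downfield carbons, she can report the relative configurations. Otherwise, both labels remain tentative.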